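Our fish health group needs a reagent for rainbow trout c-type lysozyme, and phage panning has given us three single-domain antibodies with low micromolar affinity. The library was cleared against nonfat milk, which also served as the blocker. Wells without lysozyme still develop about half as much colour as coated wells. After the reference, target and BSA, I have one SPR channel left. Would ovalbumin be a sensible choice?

Use that channel for purified bovine α-lactalbumin, noting its calcium state. It is lysozyme's structural relative in milk, and your strong background makes it especially urgent. Clearing a library against milk can leave clones that bind both proteins equally well, which neither ovalbumin nor BSA would reveal.

Immobilise it as you did the target, inject each antibody in doubling concentrations from about 0.08 to 10 µM, and fit both surfaces with one model. Divide the α-lactalbumin Kd by the lysozyme Kd, and claim selectivity only if the result is well above one.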